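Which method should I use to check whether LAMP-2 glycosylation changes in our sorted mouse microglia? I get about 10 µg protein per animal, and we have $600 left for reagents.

I would use a western blot with and without PNGase F. It fits your sample and budget, and shows whether a size difference comes from N-glycans. Allow roughly $200 for enzyme and spend the rest on an antibody validated on deglycosylated mouse LAMP-2 and a matching secondary. One against the unglycosylated cytoplasmic tail is a good candidate, but check which isoform it detects. Rat GL2A7 and ABL-93 are inexpensive from DSHB and suit undigested lysate, but GL2A7 can lose its signal after PNGase F, possibly because binding depends on the glycans. This doesn't happen in every lab, so test it if you already have some.

First, optimise on spare brain or macrophage lysate, then try 1, 2 and 4 µg from one microglial sample. Confirm that your antibody still detects the digested protein before committing the cohort. Wash sorted cells in protein-free PBS, since BSA or serum inflates the protein assay, and lyse in about 15 µl with protease inhibitors.

For each animal, denature 6 µg in 0.5% SDS and 40 mM DTT at 95°C for 5 to 10 minutes. Cool, add reaction buffer and NP-40 to 1% so the SDS doesn't inhibit the enzyme, and split in half. Give one half 0.5 to 1 µl PNGase F and the other water, then incubate both for 1 to 2 hours at 37°C. Add sample buffer and load directly onto a 4 to 12% gel, because cleanup loses protein. Transfer to PVDF and stain for total protein. Aim for at least four animals per group, with groups sharing each gel.

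Expect a smear around 100 to 120 kDa that collapses to about 40 to 45 kDa, provided the antibody still binds. Compare the smear's position and width using lane profiles. If groups differ before digestion but converge afterwards, that supports altered N-glycosylation. A remaining difference suggests O-glycans or a change in the protein itself.

Keep the leftover lysate for one follow-up. Endo H is best if you suspect ER retention or incomplete Golgi processing, while neuraminidase tests for a difference in sialylation. If signal is too weak, pool two or three animals per replicate. An unchanged smear won't exclude subtle changes in glycan composition, but LAMP-2 immunoprecipitation followed by lectin blotting or mass spectrometry would need more material and money.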